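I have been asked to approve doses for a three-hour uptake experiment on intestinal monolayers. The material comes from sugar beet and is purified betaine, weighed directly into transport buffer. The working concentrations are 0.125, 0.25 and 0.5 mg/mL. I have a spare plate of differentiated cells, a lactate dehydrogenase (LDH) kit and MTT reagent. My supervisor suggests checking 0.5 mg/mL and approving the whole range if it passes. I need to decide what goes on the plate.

The suggestion assumes that the highest concentration gives the highest exposure. When would that be false? I would doubt it with a crude extract carried into buffer in ethanol. Hydrophobic constituents can come out of solution at the upper doses, and leakage may be low there despite real damage further down. In that case I would need every working dose in a twofold series, along with a check for sedimenting material.

What I have is a single compound that dissolves in water at hundreds of milligrams per millilitre, far above anything I will use. There is no hydrophobic fraction to precipitate. The top dose is a fair worst case, so I will follow the suggestion.

1. I will prepare 0.5 mg/mL betaine in transport buffer and confirm that its pH matches the plain buffer.
2. I will assign at least three wells each to betaine, buffer alone and full lysis, and incubate for the full three hours.
3. I will collect the buffer, measure LDH and calculate percentage release as 100 × (betaine − buffer) / (lysis − buffer). My limit will be the customary 10%.
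4. I will wash those monolayers and measure MTT reduction relative to the buffer wells. A marked fall would need explaining, and a good signal would not excuse leakage.
5. I will compare equally diluted lysate with and without betaine to make sure the kit reads properly in its presence.
6. If these checks pass, I will approve all three concentrations. If the cells leak, I will test the two lower concentrations before approving either.
7. On the uptake day, I will save some buffer from each well for LDH, since damaged membranes would distort the result.

My approval will cover these cells for three hours. I see no reason to spend the rest of the plate on an extended series.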